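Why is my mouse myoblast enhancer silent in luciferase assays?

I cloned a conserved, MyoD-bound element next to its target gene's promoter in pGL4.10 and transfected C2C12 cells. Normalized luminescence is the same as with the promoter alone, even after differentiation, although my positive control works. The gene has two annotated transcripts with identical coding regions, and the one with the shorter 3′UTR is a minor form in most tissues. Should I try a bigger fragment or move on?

Try changing the other end of the reporter first. Your vector ends in the SV40 late polyadenylation site, which processes almost every transcript. Your scarce short isoform suggests a weak proximal site. If the element helps that site get cleaved, it could yield more mRNA without extra transcription, and pGL4 would miss it.

Keep both plasmids and make a copy of each with SV40 entirely replaced by about 100 bp around the proximal site, including its upstream and downstream processing elements. Avoid the full UTR, which brings in stability effects.

Transfect all four at equal molarity. For each ending, divide normalized activity with the element by activity without it. The SV40 fold change estimates transcription, the proximal fold change gives net output, and proximal divided by SV40 estimates processing. Report all three, because an SV40 drop alone inflates that quotient.

If processing rises, confirm reduced read-through by RT-qPCR, with unchanged half-life and start site. Then disrupt the genomic element and measure both isoforms and total mRNA, before and after differentiation. Direct evidence for this mechanism is narrow, so let these tests decide whether it applies in muscle.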